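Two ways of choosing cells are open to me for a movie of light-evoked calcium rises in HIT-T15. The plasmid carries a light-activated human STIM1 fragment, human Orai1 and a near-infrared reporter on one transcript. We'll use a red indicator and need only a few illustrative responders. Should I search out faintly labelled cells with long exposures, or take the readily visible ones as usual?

Choosing by visibility means choosing by dose, which gives me pause with any protein that works through a partner. If the partner stays fixed while the protein climbs, the best-labelled cells may be poor performers. HIT-T15 cells given this actuator alone do respond less when brighter, probably through an imbalance with their own Orai. That would argue for hunting faint cells.

But the argument needs the channel supply to be left to the cell. Our transcript encodes the matching channel, so cells making more actuator also make more Orai1. With that arrangement, responses are largely independent of brightness, and a search for faint cells would just cost microscope time.

I'll take healthy, readily visible cells, record their baseline, and film through about 100 seconds of blue-light stimulation.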